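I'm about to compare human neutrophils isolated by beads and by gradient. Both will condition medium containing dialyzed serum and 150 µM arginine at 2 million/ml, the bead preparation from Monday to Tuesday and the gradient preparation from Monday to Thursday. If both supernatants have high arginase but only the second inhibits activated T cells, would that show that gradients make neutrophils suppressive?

Your two preparations also differ in how long they sit. When a fast signal is opposed by the slow exhaustion of a nutrient, identical cells can yield opposite results on different days. The gradient sample gets two extra days to destroy arginine, so you could blame the method for what the calendar did.

Human neutrophil medium gains a small T cell stimulant within minutes and can still boost division at 24 hours, high arginase notwithstanding. It becomes suppressive after about 48 to 72 hours, as arginine runs low.

Split each donor's blood between the methods and harvest both at 24 and 72 hours. Include partners with 1 mM nor-NOHA from the beginning. At each time, compare the inhibited arms for stimulation, and the gaps between inhibited and untreated arms for the arginase effect.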